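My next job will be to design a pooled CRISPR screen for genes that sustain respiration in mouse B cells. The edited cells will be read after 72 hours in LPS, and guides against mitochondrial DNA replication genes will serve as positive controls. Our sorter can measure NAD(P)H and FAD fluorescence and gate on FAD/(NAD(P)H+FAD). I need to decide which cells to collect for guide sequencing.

My instinct is to collect the low-ratio tail, where acutely inhibited cells would fall. But these knockouts will have had days to develop. Activated B cells with impaired mitochondrial DNA replication can hold NAD(P)H near resting levels and have higher ratios while respiring less, so that gate could discard my positive controls.

Since the direction isn't consistent from lab to lab, I need a pilot. I'll compare individual positive-control guides with non-targeting guides in resting and activated cells, matching markers and scatter. I'll read separate aliquots without glucose and with 10 mM glucose, then add 10 µM oligomycin to the glucose-free ones.

Activated non-targeting cells should gain NAD(P)H. Otherwise, I'll troubleshoot dose, activation and viability. If they do, a knockout with a higher starting ratio and no rise is a suspected defect. If both respond, ratios alone won't justify that call, and if knockout ratios aren't higher, I won't assume a reversal.

Other genes needn't behave like my controls, and a high ratio can also reflect secondary impairment, as with GLUT1 loss. I'll therefore collect both tails, retest hits individually and confirm them by oxygen consumption.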